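A biochemist whose reagent only halves a transporter's binding naturally assumes that the modified protein still partly works. Yet when the reactive site faces the cell's interior, the membrane can keep even abundant reagent from reaching it. With enough detergent to open the membrane, inhibition can become complete. Any measurement that requires crossing a barrier partly measures the barrier.

Consider a worked case.

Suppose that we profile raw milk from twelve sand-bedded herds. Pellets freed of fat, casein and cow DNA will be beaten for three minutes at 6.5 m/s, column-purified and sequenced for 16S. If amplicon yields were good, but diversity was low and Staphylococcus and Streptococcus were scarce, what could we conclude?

Here DNA must get out, much as the reagent had to get in. Cells that stay closed go uncounted, while others supply ample amplicon. Beating alone can lower both genera's shares and Shannon diversity, probably because some walls withstand it. We might credit the bedding with an effect of extraction.

Results differ between laboratories, so first extract replicate portions with and without digestion. Before beating, give lysozyme plus 100 U mutanolysin for 30 minutes at 37 °C, then proteinase K for 30 minutes at 55 °C. Shifts beyond replicate variation would implicate extraction. More force is not necessarily more accurate, so also compare gentle and hard beating on a whole-cell mock community containing both genera, Gram-negatives and Corynebacterium. Adopt the setting closest to its known composition.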